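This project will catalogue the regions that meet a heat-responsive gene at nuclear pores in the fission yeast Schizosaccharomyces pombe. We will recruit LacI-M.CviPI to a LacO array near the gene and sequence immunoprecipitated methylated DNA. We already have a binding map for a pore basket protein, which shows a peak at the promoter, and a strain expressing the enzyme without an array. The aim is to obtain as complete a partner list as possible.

The primary analysis will use an array 7–9 kb from the promoter peak, provided that no other pore binding site lies nearer on either side. An insertion right beside the promoter would seem more direct. In budding yeast, however, arrays within about 3 kb of a pore anchor miss most of the distant contacts detectable from farther out, probably because the attachment restrains their movement.

That rule is untested in fission yeast, so we will check it with a second array at 2–3 kb. Both strains will carry 256 repeats and receive matched weak induction in replicate cultures.

Reads will be summed per nucleosome-depleted region. A distant partner must exceed the array-free control at log2 fold change above 0.7 and adjusted P below 0.05, and lie over 30 kb away or on another chromosome. Each total will be accompanied by its anchor distance.

Similar local methylation with many more partners from the outer array would support a placement effect, though it would not exclude insertion context. A sparse list from the inner array alone will not count as evidence of isolation.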